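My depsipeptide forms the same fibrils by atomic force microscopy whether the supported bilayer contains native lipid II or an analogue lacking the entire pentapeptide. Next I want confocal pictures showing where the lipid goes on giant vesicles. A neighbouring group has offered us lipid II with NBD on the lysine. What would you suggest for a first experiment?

Accept the offer and run the standard assay. A lysine dye can conceal clustering when a ligand relies on the stem, but yours assembles in membranes with the stem removed, so tail labelling is unnecessary. Prepare DOPC vesicles by electroformation in 300 mM sucrose, including about 0.4 mol% probe. Transfer them into 300 mM glucose containing your depsipeptide on BSA-coated slides, and illuminate at 488 nm. Bright patches that untreated vesicles lack can be read in the usual way, as clustered lipid II.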